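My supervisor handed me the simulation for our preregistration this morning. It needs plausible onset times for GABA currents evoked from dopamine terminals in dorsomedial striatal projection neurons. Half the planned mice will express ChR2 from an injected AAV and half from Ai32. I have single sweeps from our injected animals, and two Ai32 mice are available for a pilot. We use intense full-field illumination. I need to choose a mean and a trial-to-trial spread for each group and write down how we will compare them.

I have two parameters to choose, and I should reason about each separately. The Ai32 mean should be later, presumably because fewer channels take longer to bring an axon to threshold.

My impulse is to multiply all the viral latencies by some factor, but that would multiply their standard deviation as well. I have no grounds for that. A strong flash should fire these axons late but reliably, and many axons contribute to each current. Addition is the better model: L(Ai32) = L(AAV) + c, which gives SD(L + c) = SD(L). **I will shift the mean and use the same low jitter for both groups.**

The pilot has to supply c. I will match the viral recordings, with 1 ms blue flashes at about 5 mW/mm², 30 seconds apart, at 32–34°C, and with ionotropic glutamate and GABA-B receptors blocked. I will measure from flash onset to current onset on each sweep, since averaging would erase the spread. Then I will take each cell's mean and standard deviation and estimate c from the difference between the group means.

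Before trusting those standard deviations, I will plot latency against sweep number. Drift would inflate them, although shrinking amplitudes alone need not affect timing.

The preregistration will specify separate Mann–Whitney tests for mean latency and jitter, each with a confidence interval, and no pooling of latencies across routes. If anyone reads the delay as an extra synapse, I will compare it with a known direct connection using Ai32.

I should also admit that equal jitter has only modest support and that we have not measured expression. If the pilot shows failures or ragged onsets, I will vary the light power and consider polysynaptic recruitment before changing the model. I would not reuse this assumption untested for dim flashes, sparse inputs or another opsin.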